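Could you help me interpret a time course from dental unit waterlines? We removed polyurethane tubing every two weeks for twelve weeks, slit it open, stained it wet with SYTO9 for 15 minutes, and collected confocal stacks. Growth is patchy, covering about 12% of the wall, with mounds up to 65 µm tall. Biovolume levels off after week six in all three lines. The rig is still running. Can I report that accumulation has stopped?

Not yet. Even sparse films can contain mounds that stain only outside, probably because dye penetrates poorly, so biovolume can stall in every replicate while cells multiply severalfold. Inspect XZ and YZ sections through the largest mounds from each date for dark cores. From now on, split each tubing sample, imaging half and sonicating and scraping the rest for flow cytometry. Calculate cells per area as concentration × pooled volume ÷ sampled area. If mounds look hollow and counts rise, base the trend on counts and report biovolume as a lower bound.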